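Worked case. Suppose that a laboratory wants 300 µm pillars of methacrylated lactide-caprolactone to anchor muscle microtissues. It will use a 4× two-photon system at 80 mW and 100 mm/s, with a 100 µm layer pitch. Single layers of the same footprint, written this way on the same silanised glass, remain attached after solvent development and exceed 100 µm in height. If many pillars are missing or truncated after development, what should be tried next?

Poor adhesion to the glass is the natural first thought, but the single layers stay fixed to that very surface.

What those layers cannot test is the bond between one course of material and the next. In any layered construction, overlap is useful only if the shared material is strong enough for the treatment that follows.

In these pillars the shared material lies towards the ends of elongated voxels, where crosslinking is probably slight. The solvent can then distort or remove the upper layers. Reading this as underexposure would waste further prints, because added power makes structures taller without restoring their integrity, and slower scanning leaves the spacing limit where it was.

The next experiment should reduce the pitch. Single-layer height can exaggerate the usable value about fivefold, so a cautious reduction to 80 µm is not enough. Blocks measuring 100 × 100 × 300 µm are printed at ten pitches from 10 to 100 µm, developed like the pillars, and viewed from the side. The widest pitch that consistently gives whole blocks near 300 µm is selected, and should be about 30 µm. The longer print is then shortened by raising the scan speed towards 150 mm/s.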